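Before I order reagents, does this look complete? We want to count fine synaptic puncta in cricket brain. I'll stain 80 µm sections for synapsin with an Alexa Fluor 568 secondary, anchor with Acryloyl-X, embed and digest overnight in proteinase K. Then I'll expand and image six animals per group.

I'd question treating the digested sample as past labelling. Detection can run on fragments long after the whole is ruined. Ethanol-stored spiders can yield useful RNA after years, probably because dehydration protects enough pieces.

Your gels may similarly retain antibody binding sites, and ignoring them could leave faint puncta uncounted. Restaining after digestion can help substantially in honeybees, but in crickets that is only a suspicion.

Pilot it on one brain. Wash out the protease with PBS, repeat your original primary incubation, wash, and repeat the secondary before expanding. Compare with once-stained, secondary-only restained and never-primary gels at matched settings and depths, multiplying background-subtracted mean intensity by the expansion factor cubed. If puncta brighten while the never-primary gel stays dark, budget at least four extra days for every batch.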